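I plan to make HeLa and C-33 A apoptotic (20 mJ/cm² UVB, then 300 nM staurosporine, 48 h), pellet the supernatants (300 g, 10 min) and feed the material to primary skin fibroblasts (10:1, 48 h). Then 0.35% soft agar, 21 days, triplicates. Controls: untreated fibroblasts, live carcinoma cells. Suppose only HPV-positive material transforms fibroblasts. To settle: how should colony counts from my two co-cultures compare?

Let's put numbers on what enters the agar. For every 10,000 fibroblasts, we originally add 100,000 cells' worth of dead material. Both carcinoma lines can grow in agar, and a 300 g spin collects any floating survivors. If one in 10,000 remained clonogenic and all carried through, we would get roughly ten false colonies. If 1% of fibroblasts transformed we would get 100 real ones, so survival would need to approach one in 1,000 to rival that signal, though rarer transformation would lower the threshold.

How likely is that? The UVB dose alone could leave survivors, but we follow it with two days of staurosporine and collect only detached material, leaving the healthiest cells on the dish. A survivor must then recover, persist through co-culture and medium removal, and divide for three weeks. Clonogenic survival should be very low, making this an unlikely source of the main signal. Still, your live-cell control doesn't measure it, so we should plate each apoptotic preparation alone at the full input, in both agar and ordinary medium.

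We also carry over some staurosporine. Roughly 20 µL of residual supernatant in 2 mL gives 3 nM, which could slow fibroblasts somewhat. One wash makes that negligible, and it would not readily create an HPV-specific difference.

Under your supposition, we expect the HeLa-fed fibroblasts to give more colonies, with the C-33 A-fed fibroblasts at or near zero, like the untreated ones. The HeLa-fed count should be modest and well below that of live HeLa, since only some fibroblasts will engulf material and fewer will retain and express its DNA. Live C-33 A can form colonies without contradicting this. To confirm the origin of the colonies, we can genotype a few by STR profiling, because HPV18 DNA would be present in both transformed fibroblasts and surviving HeLa.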